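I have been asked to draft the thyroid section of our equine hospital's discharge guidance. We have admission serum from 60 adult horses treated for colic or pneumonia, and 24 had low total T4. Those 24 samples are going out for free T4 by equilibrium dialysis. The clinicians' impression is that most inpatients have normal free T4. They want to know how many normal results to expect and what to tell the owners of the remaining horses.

Their impression covers all inpatients, but I am sending only the horses most likely to have low free T4. Animals with normal total T4 flatter the overall figure.

In sick euthyroid dogs with low total T4, anywhere from about 40% to nearly all have normal dialysis results. Laboratories disagree for unknown reasons, and I cannot assume even that range holds in horses.

So my first job is to ask our laboratory for results from similarly ill euthyroid horses with low total T4, using its current kit and equine reference interval. If it has only pooled counts, I can approximate the normal proportion as 1 − f/t, where f and t are the fractions with low free and low total T4. I must check that high results are rare and that low free T4 occurs only alongside low total T4. Failing that, I will pilot some samples. Measurement conditions can shift the answer greatly, so I will use one laboratory and one thaw.

Owners should hear that low results during illness do not establish hypothyroidism. I will propose retesting after recovery, provisionally borrowing the canine interval of two to four weeks after discharge.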